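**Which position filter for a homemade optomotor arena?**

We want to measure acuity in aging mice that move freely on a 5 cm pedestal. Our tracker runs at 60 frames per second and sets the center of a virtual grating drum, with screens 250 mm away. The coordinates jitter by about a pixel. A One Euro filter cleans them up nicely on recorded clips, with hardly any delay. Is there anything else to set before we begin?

**Best answer**

Make the drum follow slowly, and choose how slowly by watching live mice. A quick shift swells the stripes on one side, much like something looming. The mouse may flinch, which moves the drum, which provokes another flinch. Recorded clips cannot reveal this feedback. One Euro smooths least during those very flinches, so drop it. A dead zone would also pass them.

Use a moving average of head position, starting at 40 frames for your camera and prefilling it with the first valid coordinate. Keep drum rotation and scored head angles out of that filter.

Then put mice in and plot head and center positions together. If jerks and shifts keep setting each other off, extend the window gradually until they stop. Use that setting at every age, and recheck after software, frame rate or latency changes. This advice rests on informal observation, so trust your traces over my number.

The price is small. Trailing by 10 mm at 250 mm alters spatial frequency by up to about 4%, and only until the mouse settles.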